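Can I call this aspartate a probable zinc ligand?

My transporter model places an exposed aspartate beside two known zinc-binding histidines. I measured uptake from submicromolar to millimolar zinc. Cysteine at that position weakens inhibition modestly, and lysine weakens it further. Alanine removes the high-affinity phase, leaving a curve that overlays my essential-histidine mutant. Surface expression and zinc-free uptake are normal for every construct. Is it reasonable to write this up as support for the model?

Curves like yours arise when a substitution disables a high-affinity regulatory site and leaves only weak background inhibition. Your histidine mutant shows what that background looks like.

Interpretation becomes risky when alanine leaves inhibition intact and someone defends the predicted contact with small lysine or cysteine shifts. Those can occur at positions that never touch zinc, through long-range charge effects or a new thiol contact. Your alanine mutant, however, loses the high-affinity phase while trafficking and transporting normally. Your argument rests on removing the native side chain, so the usual reading holds.

Go ahead and report the aspartate as required for high-affinity inhibition and as a probable ligand. Compare one- and two-component fits, give the high-affinity IC50 and inhibited fraction wherever that phase is measurable, and plot alanine over the background control. Include the expression and activity data.

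Keep the word "probable", since agreement between mutagenesis and structures has varied among labs. You can check the contact directly if a zinc-bound structure becomes available.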